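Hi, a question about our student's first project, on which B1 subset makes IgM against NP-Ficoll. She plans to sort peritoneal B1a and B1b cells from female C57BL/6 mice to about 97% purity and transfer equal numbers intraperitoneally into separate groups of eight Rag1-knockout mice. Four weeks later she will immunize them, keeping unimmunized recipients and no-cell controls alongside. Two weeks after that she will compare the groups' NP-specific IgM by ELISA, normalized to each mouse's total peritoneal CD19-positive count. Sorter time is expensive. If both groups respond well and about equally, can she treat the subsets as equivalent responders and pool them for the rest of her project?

The ELISA will measure NP-binding IgM accumulated in serum, whichever cells secreted it. B1a cells make plenty of polyreactive natural IgM that could bind the plate, but the unimmunized recipients will reveal that background. Rag1 knockouts make no antibody of their own, and the no-cell controls confirm this. A rise after immunization can therefore be credited to the transferred cells.

The harder question is which transferred cells. At 97% purity, every 100,000 cells include about 3,000 others, and because B1a and B1b are separated along a fairly continuous CD5 distribution, many of those could belong to the opposite subset. That would matter little if antibody output stayed proportional to input. Here, though, the cells have four weeks to expand in an empty host, followed by two weeks in which antigen selectively expands the responsive clones. A small B1b contaminant could then supply much of the IgM in the B1a group, and a response approaching its ceiling would narrow the gap further. Not every lab finds that B1a recipients carry both subsets and respond this strongly, but it could happen here. This is particularly plausible because B1b cells are known to respond well to polysaccharide antigens of this kind.

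Normalizing to peritoneal CD19 counts won't expose this, since the count includes both subsets and much of the secretion occurs in the spleen and elsewhere. Staining for CD5 at the end wouldn't settle ancestry either, as its expression can change on activation. Eight mice per group give precision, but all eight can share the same contaminant.

Equal titers would thus leave a real risk that one subset produced both responses, so she shouldn't pool on that result. Have her keep the subsets separate and spike each preparation with the opposite subset from IgM allotype-congenic donors, at about the measured contamination level, then read NP-specific IgM by allotype. If the spike contributes disproportionately, the apparent equivalence is suspect. If it contributes only its small share and the main populations still respond equally, pooling becomes reasonable for this readout.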